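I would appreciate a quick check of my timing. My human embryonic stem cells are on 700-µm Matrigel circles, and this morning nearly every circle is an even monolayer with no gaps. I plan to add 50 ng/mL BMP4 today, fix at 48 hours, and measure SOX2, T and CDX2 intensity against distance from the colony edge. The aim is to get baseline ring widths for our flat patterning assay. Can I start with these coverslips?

Yes, start today. Full coverage is a concern when colonies must grow a central protrusion under SB431542 and CHIR99021, because confluent islands then tend to become domes even while their markers look right. You are giving BMP4 and measuring rings in a flat assay, for which confluent colonies are the normal starting material.

1. Photograph the coverslips before treatment, and note any torn, merged or incompletely filled colonies for exclusion.
2. Add BMP4 at your planned concentration, keeping one coverslip untreated.
3. Fix at 48 hours and stain for your three markers, with a nuclear counterstain.
4. Image all samples with the same settings. Normalize each marker to the nuclear signal and average it in concentric bands measured inward from the edge.
5. Define ring width by one consistent rule, and repeat the measurement in independent seedings.

You should expect SOX2 centrally, T in an intermediate ring, and CDX2 toward the rim. Keep seeding density and timing consistent between runs so that the baseline widths are comparable.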